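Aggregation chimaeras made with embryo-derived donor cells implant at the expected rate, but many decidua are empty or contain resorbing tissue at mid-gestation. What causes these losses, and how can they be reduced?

The likeliest cause is an embryo with working trophoblast but too little healthy epiblast. Trophoblast alone can induce a deciduum, so normal implantation says little about viability. I would consider these causes in order:

1. The donor cells integrate poorly. Late ICMs carry primitive endoderm that can stay outside and disrupt the trophectoderm. Use early E3.5 donors, sandwich them between two 8-cell hosts, and transfer only blastocysts with a continuous wall and a distinct ICM. If you must pair an intact late ICM (about E4.5) with one 8-cell host, use a reporter such as Pdgfra-H2B-GFP to place its endoderm face against the blastomeres so that they can enclose it.
2. Handling or culture has damaged the embryos. Remove them from acid Tyrode's as soon as the zona dissolves, minimise complement exposure, and culture for only about 24 hours in equilibrated KSOM with amino acids, ideally in 5% oxygen.
3. The recipients are overloaded or mistimed. Transfer six to eight blastocysts per horn at 2.5 days post coitum.
4. The donor cannot support development. Suspect this with mutant donors or tetraploid hosts, and try wild-type donors with diploid hosts.

To separate these, transfer untouched embryos, zona-free cultured hosts and aggregates into parallel recipients. Losses in all groups implicate recipients or transfer, losses in both manipulated groups implicate handling, and losses confined to aggregates implicate the donor cells.

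Dissect at E6.5 to E7.5, while failing embryos can still be examined and genotyped. If integration remains the problem, switch to blastocyst injection.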